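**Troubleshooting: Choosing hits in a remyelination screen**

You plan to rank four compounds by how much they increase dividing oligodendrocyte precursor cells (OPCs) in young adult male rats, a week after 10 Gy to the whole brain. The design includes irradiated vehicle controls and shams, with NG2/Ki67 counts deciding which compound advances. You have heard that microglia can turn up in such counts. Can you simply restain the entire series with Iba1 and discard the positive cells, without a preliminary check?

Run a small check before committing the series. Including Iba1 in any new staining is a sound default, and a true Iba1+ cell never belongs in an OPC count. Whether wholesale restaining is worthwhile, and whether exclusion sorts cells cleanly, depends on your tissue.

Dividing microglia can label for NG2 in adult male rats, usually with their branches intact, and this exposure raises dividing microglia around eightfold. A compound that changes their number could therefore be misranked.

Triple-label a few brains per arm for Ki67, NG2 and Iba1, with single-stain controls and one without NG2 primary. Using 0.5 µm optical steps, determine c, the fraction of NG2+/Ki67+ cells whose nucleus lies within Iba1+ cytoplasm. Adjust each drug-to-vehicle ratio by multiplying it by (1 − c_drug)/(1 − c_vehicle).

With negligible c in every arm, skip the restaining and rank the pooled counts. Otherwise, try exclusion, and stain spare sections for NG2, Iba1 and PDGFRα. Rank on the Iba1− counts once retained cells prove PDGFRα-positive and discarded cells negative, and report dividing microglia alongside them.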